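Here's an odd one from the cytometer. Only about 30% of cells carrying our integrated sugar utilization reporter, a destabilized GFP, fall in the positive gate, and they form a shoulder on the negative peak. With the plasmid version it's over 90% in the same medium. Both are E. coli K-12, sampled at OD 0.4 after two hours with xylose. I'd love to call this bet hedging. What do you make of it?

My bet is one dim population whose upper tail crosses your gate. A single copy of a destabilized GFP often barely clears autofluorescence, and a multicopy plasmid lifts the same distribution over the threshold. A shoulder doesn't establish that 30% are on and 70% are off. I'd consider these explanations, in order:

1. The signal is too weak, especially if the tag is LVA or AAV, which can work on a plasmid yet remove most of a single copy's output. Overlay induced cells with uninduced and reporter-free cells on a biexponential axis, using the same tight scatter gate and a reporter-free control grown with xylose. If the whole peak has shifted, including its dim side, most cells are responding. Report background-subtracted medians instead of percent positive.

2. Induction is incomplete. Residual glucose represses the xylose genes, and arabinose interferes too. Pregrow in glycerol minimal medium, add 0.2% xylose, and sample hourly for six hours, diluting to keep the cells exponential. A shoulder that becomes a single brighter peak points to staggered induction.

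3. There really are two states. This is plausible because sugar uptake can feed back on induction, and mixed responses are known for xylose. Your plasmid result doesn't settle it, since extra promoter copies can titrate XylR and alter regulation.

Start with the overlay, which may need only your existing files. The decisive experiment is to put a bright, untagged GFP at the same locus and run a xylose series from about 0.001 to 0.2%. One peak that slides upward indicates a graded response, whereas two peaks whose proportions change indicate switching. If it remains too dim, use microscopy or RNA FISH against the native transcript. If you also need turnover, try the milder ASV tag, checking its brightness and decay against the untagged strain because tag effects vary between labs.

If you get two peaks, sort each, regrow without xylose, and induce again. Both should regenerate the mixture, which excludes mutants or a mixed stock. To call it bet hedging, you would still need a fitness tradeoff, such as on cells resuming growth sooner on xylose but paying a cost on glucose, and evidence that the mixture pays off when conditions fluctuate. For now, I'd call it weak, possibly heterogeneous expression.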